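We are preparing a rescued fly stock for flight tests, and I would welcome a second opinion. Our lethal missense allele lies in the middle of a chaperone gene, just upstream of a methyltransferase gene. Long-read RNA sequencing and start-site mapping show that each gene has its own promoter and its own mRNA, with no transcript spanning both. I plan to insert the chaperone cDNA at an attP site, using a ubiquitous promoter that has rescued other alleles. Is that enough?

The standard approach is to supply only the mutated gene, and its weakness appears when that gene shares a message with another protein. A point mutation can then lower both products, leaving rescued animals alive but short of the second. Your genes are transcribed separately, so there is no shared message through which this could happen. Go ahead with the chaperone cDNA alone.

1. Verify the construct by sequencing and integrate it at your chosen site.
2. Bring the insertion and the mutation into the same genetic background as your wild-type controls.
3. Cross to obtain homozygous mutants carrying the transgene, and compare their numbers with the Mendelian expectation.
4. Inspect all adults as they emerge, recording wing defects before you choose flies for testing.
5. Compare flight with wild type of the same age and sex.
6. Check that extra chaperone is harmless in wild type with zero, one and two copies, using the empty landing site as a control.

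If survival, morphology and flight are normal, adopt the stock. The methyltransferase does not need to be included.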